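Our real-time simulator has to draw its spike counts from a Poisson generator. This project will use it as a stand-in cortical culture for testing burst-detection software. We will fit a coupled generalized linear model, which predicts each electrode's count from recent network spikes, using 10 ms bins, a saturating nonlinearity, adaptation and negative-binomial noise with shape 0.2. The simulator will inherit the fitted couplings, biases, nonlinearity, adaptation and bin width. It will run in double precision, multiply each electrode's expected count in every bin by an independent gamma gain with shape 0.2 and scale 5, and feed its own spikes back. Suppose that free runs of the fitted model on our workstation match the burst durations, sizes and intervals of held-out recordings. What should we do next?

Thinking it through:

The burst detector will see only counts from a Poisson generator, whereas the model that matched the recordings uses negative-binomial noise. Since those counts feed back into the network, a different distribution could alter its bursts. Does the distribution actually differ once the gain is included?

A gamma gain with shape 0.2 and scale 5 has mean one and variance five. For an expected count m, the resulting draw has mean m and variance m plus five times m squared. Moreover, a Poisson count with a gamma-distributed mean is exactly negative binomial, here with shape 0.2, so empty bins and large counts both occur as often as in the fitted model.

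The gain comes after the nonlinearity, where saturation cannot clip it, and is redrawn independently for every electrode and bin. All other parameters are inherited, and double-precision rounding is negligible. Any given history therefore leads to the same probabilities for the next bin, and whole runs share the same statistics. The workstation free runs already show that this process bursts realistically on its own feedback.

We should build the simulator as specified and begin testing the detection software. We can be very confident of matching burst durations, sizes and intervals.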